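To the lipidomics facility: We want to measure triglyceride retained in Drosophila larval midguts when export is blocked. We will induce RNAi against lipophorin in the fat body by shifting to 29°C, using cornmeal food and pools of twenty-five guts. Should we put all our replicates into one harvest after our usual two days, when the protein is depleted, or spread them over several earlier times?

Reply: Judging an induced change at one distant endpoint is risky when the difference can close in the meantime. T cell receptors of unequal sensitivity, for instance, can look alike after overnight stimulation because the weaker response catches up.

For that to happen here, the gut would have to shed its excess. It does when export is blocked with dominant-negative dynamin: droplets abundant at 6 hours are much reduced by 24, possibly because uptake also suffers, so those guts need harvesting at about 6 hours.

You are removing the lipid carrier, however, and lipophorin depletion causes sustained retention. There is no brief window to catch. Put all your replicates into the two-day harvest, with identically shifted driver-only controls, and we will report triglyceride normalised to polar lipid.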